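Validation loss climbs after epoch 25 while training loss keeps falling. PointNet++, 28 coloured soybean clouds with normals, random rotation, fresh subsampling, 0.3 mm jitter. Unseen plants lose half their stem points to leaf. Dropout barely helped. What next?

Try much stronger jitter. This is overfitting, and 0.3 mm probably lets it memorise the same 28 architectures. Compare standard deviations of 0, 2, 4, 8 and 12% of plant height, adding fresh, unclipped Gaussian noise to training coordinates only and leaving colours and normals unchanged. The larger settings will look ruined but may generalise better, so judge on clean validation clouds.

Check stem recall on the training plants first, in evaluation mode. If it is high, go ahead with augmentation. If it is also poor, prioritise the loss and resolution: sample more points and shrink the first neighbourhood radius to a few stem widths.

For more variation, add scaling of 0.8 to 1.2 per axis, gentle bending and removal of whole leaves or patches, recomputing normals after deformation but before jitter. Vary brightness and hue. Try blanking colour in about 20% of samples, separately from heavy jitter, which may rely on colour. One run without RGB, at low jitter, will show whether colour is being memorised.

Class imbalance probably explains why the errors fall towards leaf. Add Dice loss to cross-entropy, or weight stems two to three times higher, watching precision as recall rises. Choose checkpoints by validation stem IoU, with a patience of about 20 epochs, since loss can climb from overconfidence while segmentation still improves.

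Compare changes over four folds split by plant. If the gains are small, start from pretrained weights or correct predictions on another 10 to 15 varied plants, which should help more than further dropout tuning.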